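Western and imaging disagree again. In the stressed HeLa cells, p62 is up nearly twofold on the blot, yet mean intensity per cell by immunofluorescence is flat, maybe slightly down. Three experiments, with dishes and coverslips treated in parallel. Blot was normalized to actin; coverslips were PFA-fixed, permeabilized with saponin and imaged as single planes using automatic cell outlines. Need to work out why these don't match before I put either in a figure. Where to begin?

Begin with the imaging, which I suspect is undercounting p62 that has moved into dense bodies. An SDS lysate recovers much of that pool, while your staining can miss it.

1. The antibody may not be getting in. Saponin is mild, and packed p62 can hide its epitope. Compare it with 0.2% Triton for 10 minutes, or methanol at minus 20°C for 10 minutes after PFA. Brighter puncta support this, while hollow rings suggest access is still limited. If neither helps, stain parallel coverslips with an antibody to a distant part of p62, which may stay exposed. A rise with stress seen only by that antibody suggests your usual epitope is masked.

2. The measurement may be missing the puncta. Single planes skip bodies, saturation clips them, and means change with cell area. Take unsaturated stacks at about 0.5 µm steps, then measure background-subtracted integrated intensity per cell from sum projections. Check that the outlines include rounded cells and perinuclear clusters.

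3. The blot may overstate the rise if stress lowers actin. Renormalize to a total protein stain, and check that the bands are in the linear range.

Inspect your existing images for puncta and saturation today, then run the permeabilization comparison with stacks. Use the same antibody for both methods if possible, and include bafilomycin at 100 nM for four to six hours as a positive control.

If they still disagree, blot Triton-soluble and insoluble fractions. A mainly insoluble increase would explain it, and you can show the blot for abundance and the images for puncta.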